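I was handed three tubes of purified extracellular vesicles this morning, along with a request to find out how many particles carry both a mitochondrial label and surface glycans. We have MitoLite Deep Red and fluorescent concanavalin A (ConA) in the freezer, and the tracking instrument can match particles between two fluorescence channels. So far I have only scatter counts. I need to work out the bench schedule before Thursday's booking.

A shared dye mix is tempting because the targets differ, but ConA added alongside MitoLite can leave almost no MitoLite counts. I would lose my double positives with them.

I'll give MitoLite about an hour alone in the dark, add ConA without washing, and read at two hours. That first hour is a guess, so I also need matched single stains. In each channel I'll divide fluorescent by scatter concentration and compare the dual tube with its single stain. If the shortfall exceeds replicate variation, I'll wait longer or use less ConA.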